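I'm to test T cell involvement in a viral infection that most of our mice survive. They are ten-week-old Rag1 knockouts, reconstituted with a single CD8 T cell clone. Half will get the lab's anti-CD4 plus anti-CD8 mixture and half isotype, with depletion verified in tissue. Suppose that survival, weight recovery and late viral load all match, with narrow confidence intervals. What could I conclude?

Wholesale removal makes me wary, because a leftover piece can be worse than none. A receptor cut from its membrane can display poorly on yeast until a remaining greasy stretch, which probably causes clumping, goes too. Likewise, mice retaining one T cell subset can die more often than mice retaining neither, though reports vary and it needs checking in animals that have both.

Mine don't have both. Rag1 knockouts make no mature T cells, so the clone is all there is. The mixture amounts to a single depletion, with no halfway state to overlook.

I'll run the two groups as planned. Matching results would mean that this clone has no sizeable effect on those outcomes in these mice.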